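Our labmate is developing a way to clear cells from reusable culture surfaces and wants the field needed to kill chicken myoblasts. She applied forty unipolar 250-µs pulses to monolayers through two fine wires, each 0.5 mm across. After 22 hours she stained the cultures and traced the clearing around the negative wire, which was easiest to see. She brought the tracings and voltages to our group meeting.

Our review found that these tracings cannot give a dependable threshold. Cells may simply peel away beside the cathode. Moreover, once pulses reach roughly 100 µs, lethal trains can sheathe a fine cathode in gas, which diverts current unpredictably around both wires. Her 22-hour wait adds another risk: dead cells float off and neighbors recolonize the rim, moving it into a stronger field and raising the estimate.

She should rerun the experiment with a thicker cathode, initially 1.2 mm, whose center sits 2.2 mm from that of the 0.5-mm anode. Propidium should go on at 2–4 hours, once reversibly injured cells have resealed. The distance she needs, r, runs from the anode center to the rim, square to the line joining the wires. Her threshold is V × e(r), where V is her voltage and e(r) is the field per volt simulated for her chamber at a height of 5 µm.

Evidence across laboratories is inconsistent, so she should confirm that gas is absent and that the threshold survives a voltage change. Staining separate cultures over the first day will show whether myoblasts need longer to die.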